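Under 100 picoamps is often all the proton current that a tumour's monocytic suppressor cell gives. I've been reading how leak distorts the voltage at which such small currents reverse, so standard acceptance criteria would probably reject many valid recordings. My takeaway is that standards drawn from textbook specimens fall hardest on real but peculiar ones.

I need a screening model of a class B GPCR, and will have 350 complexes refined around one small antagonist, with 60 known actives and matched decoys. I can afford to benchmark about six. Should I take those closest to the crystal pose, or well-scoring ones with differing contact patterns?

Closeness would be my reversal criterion, and oddly posed complexes my small cells. I could throw out the most useful pocket and underrate refinement. The match is imperfect, though: leak is an error to subtract, whereas an odd pose may be the very thing that shapes a useful pocket. I have nothing to correct, only more kinds of model to try.

In class A receptors, flipped poses can yield the best screener, and near-native poses don't ensure beating the crystal. That is only a suspicion for class B, but the second option lets me check. I'll shortlist 25 on docking and protein-quality scores, cluster their interaction fingerprints, and adjust the Jaccard cutoff from 0.6 to get about six groups. Each group's best scorer, lone complexes included, gets benchmarked alongside the crystal. If the crystal wins, I'll use it.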